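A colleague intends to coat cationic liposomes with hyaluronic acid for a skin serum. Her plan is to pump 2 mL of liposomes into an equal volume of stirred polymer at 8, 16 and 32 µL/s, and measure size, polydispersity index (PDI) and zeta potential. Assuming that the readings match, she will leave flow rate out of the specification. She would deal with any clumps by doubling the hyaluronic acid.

Even her highest flow rate is a slow one. For DPPC, cholesterol and stearylamine liposomes with glycocholate, coated with Eudragit S100 at the bench, rates between 5 and 50 µL/s give similar products, yet 250 µL/s gives smaller and more uniform ones. Hyaluronic acid is also anionic, which is good reason to check for the same behavior.

She should divide a single liposome batch into nine portions and reserve some uncoated. Three portions go into vigorously stirred excess polymer at 10 µL/s, three at 250 µL/s and three by one swift injection. Size and PDI, set against the uncoated sample, should decide the matter, as zeta potential serves only to confirm the coat.

Her response to clumps also needs widening. A polymer shortage does cause aggregation, but doubling the amount may not improve anything. After diluting the liposomes with stirring kept fast, she should try halving it as well.

The plan should proceed with 250 µL/s provisionally in the specification, to be removed only if both fast methods bring no benefit.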